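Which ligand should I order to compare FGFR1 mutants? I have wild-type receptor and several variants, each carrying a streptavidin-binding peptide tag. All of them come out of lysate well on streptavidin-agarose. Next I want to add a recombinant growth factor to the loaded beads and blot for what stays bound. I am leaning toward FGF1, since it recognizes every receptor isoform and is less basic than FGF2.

The streptavidin-agarose is what decides this. FGF1 can bind strongly to the resin itself, so order FGF2, despite its greater positive charge. Boiling releases ligand from resin and receptor into the same band, making mutants resemble wild type. If background equals the specific wild-type signal, a dead mutant looks half active.

Give each sample of washed receptor beads 5 µg FGF2 for one hour at 4°C, and do the same with an equal volume of empty beads. You need no added heparin. Wash with lysis buffer containing 0.3% Nonidet P-40, then PBS, elute in Laemmli buffer, and blot for ligand and receptor.

Provided the empty beads hold much less FGF2 than the wild-type beads, subtract their signal and divide by captured FGFR1. Subtraction is unreliable when background dominates. Try lower doses before calling affinities equal, since this one may saturate.

Evidence for the FGF1 problem is limited, and it may not apply to every support or dose. If you need FGF1, perhaps for a IIIb isoform, first screen supports and blockers with ligand alone.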